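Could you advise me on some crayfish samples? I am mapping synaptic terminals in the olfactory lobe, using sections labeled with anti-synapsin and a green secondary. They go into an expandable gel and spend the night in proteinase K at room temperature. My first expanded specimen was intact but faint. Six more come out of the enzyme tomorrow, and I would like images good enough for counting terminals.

Most people would turn up the laser, but that cannot replace label lost during processing, and it bleaches the diluted remainder. Give tomorrow's gels fresh antibodies instead, since digested tissue can retain sites for them. Remove the protease with PBS, repeat your original primary incubation, wash, and apply secondary at 1:250 for two days at 4 °C. Wash before swelling in water. This can brighten terminals markedly, although the evidence is qualitative and from bees. Leave one gel without the repeat, and prepare a primary-free control, to confirm a specific gain in crayfish.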